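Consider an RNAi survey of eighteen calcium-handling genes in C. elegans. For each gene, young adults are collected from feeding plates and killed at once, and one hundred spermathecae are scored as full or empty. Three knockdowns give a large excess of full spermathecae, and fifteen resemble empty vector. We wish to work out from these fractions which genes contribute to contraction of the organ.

Each full spermatheca is a transit interrupted by death. If embryos enter at rate r and stay for a mean time T, the occupied fraction is approximately rT. A raised fraction thus suggests slow or failed transit and justifies advancing a gene.

However, T reflects every force acting in a crawling worm, possibly including body wall contractions. If these make up for a weak spermatheca, rT barely changes, and more counting will not reliably help. This compensation is untested, but normal occupancy can accompany failure of most transits under immobilization.

It follows that excluding a gene requires watching transit without crawling. Immobilize young adults with 0.05 µm polystyrene beads on 5% agarose, and image first ovulations once per second until exit or for 30 minutes. Unfinished transits count as failures.

If each animal fails with probability p, then n movies show no failures with probability (1 − p)^n. Keeping this below 5% takes six animals for p = 0.4 and eleven for p = 0.25.

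Compare failures and timings with identically mounted controls, which should nearly always succeed. Discard any of the fifteen only when its movies are normal too.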